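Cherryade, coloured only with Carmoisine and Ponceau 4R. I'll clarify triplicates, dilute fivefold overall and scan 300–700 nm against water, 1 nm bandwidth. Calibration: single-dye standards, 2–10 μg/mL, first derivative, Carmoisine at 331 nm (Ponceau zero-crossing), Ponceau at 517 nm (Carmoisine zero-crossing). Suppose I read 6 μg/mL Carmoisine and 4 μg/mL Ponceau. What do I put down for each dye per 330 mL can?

Put down 9.9 mg of Carmoisine and 6.6 mg of Ponceau 4R per 330 mL can, which is 16.5 mg of dye altogether.

Both readings fall inside the 2–10 μg/mL calibration range. Multiplying by the overall fivefold dilution gives 30 μg/mL Carmoisine and 20 μg/mL Ponceau in the drink, or 30 and 20 mg/L. A can holds 0.330 L, so the amounts are 30 × 0.330 = 9.9 mg and 20 × 0.330 = 6.6 mg.

The two dyes overlap heavily, so could single-dye standards misread the mixture? That would require one dye to contribute a slope at the other's working wavelength. At 331 nm the Ponceau spectrum is at a turning point, so its first derivative is zero whatever its concentration, and the dye signal belongs to Carmoisine. At 517 nm Carmoisine is at its peak, leaving the slope due to Ponceau. Absorbances add at these low concentrations, and a 1 nm bandwidth is narrow beside these broad bands, so the zero-crossings carry over from standards to mixture.

Water is an adequate reference here. There is no third colour, clarification removes haze, and taking the derivative cancels any constant baseline offset. The readings can be converted as they stand, with the mean and standard deviation of the triplicates recorded for each dye.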